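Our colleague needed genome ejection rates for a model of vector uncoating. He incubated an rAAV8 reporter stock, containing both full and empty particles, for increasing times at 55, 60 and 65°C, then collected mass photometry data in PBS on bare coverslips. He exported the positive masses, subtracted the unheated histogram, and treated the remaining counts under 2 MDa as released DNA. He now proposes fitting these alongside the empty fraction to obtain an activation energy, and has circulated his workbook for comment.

His temperatures straddle the point, around 60°C, where rAAV8 begins to stick to glass, probably because VP1/VP2 N-terminal regions emerge. Unheated capsids unbind often, which appears to generate broad low-mass counts. That background largely disappears once they stick. He is therefore subtracting too much from the hotter samples, just where real DNA may appear, and the error will pass into the activation energy. A buffer blank would not help, since the background requires capsids.

He should first export the events again with both signs and plot every time point, including the untreated stock. Mirrored capsid windows give U = unbinding/(binding + unbinding), which runs from nearly 0.5 for reversible contact to zero for sticking. If the counts between −2 and 0 MDa and between 0 and 2 MDa both vary with U, he should suspect background and keep them out of the fit. Their difference is not a validated DNA signal.

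Next he should measure paired aliquots with and without nuclease. A peak around 0.7–1 MDa that vanishes supports free genomes, and a shift from full to empty mass reveals tethered DNA. Because the artifact's origin is inferred, the broad counts need sedimentation velocity at 230 and 260 nm. They are background if nothing sediments behind the capsids, and remain unassigned until checked.

His other input, empty/(empty + full), must exceed the mean plus three standard deviations of an independently verified full-only control. Even then, his stock already contains empties, so faster destruction of full particles could mimic ejection. He needs verified empty-free material, or separate population counts against spiked pBR322 on APTES-coated glass.

Finally, he should compare absorbance before and after a low-speed spin, since large aggregates can hide a substantial share of the sample. Only confirmed release should be fitted, with aggregation treated as a separate loss.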